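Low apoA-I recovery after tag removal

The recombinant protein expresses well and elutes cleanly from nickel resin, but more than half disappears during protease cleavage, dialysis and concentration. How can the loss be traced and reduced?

The likeliest cause is apoA-I sticking to surfaces, especially the concentrator membrane, because the lipid-free protein is amphipathic and self-associates. Next come retention on the reverse nickel column, if you use one, and precipitation or unwanted cutting during digestion.

One small run should separate these. Record volumes and keep samples before and after every step, including pellets, concentrator filtrate, an imidazole strip of the resin and an SDS rinse of the used membrane. Run equal fractions of each total on SDS-PAGE. Trust the gel over A280, since imidazole can inflate the starting reading, and allow for the mass of the tag. Losing a large fusion partner can account for half the protein by weight.

If the concentrator is responsible, use a pre-rinsed 10 kDa regenerated cellulose unit, mix between five-minute spins and stop at about 1 to 2 mg/mL. Rinse the membrane with a little buffer afterwards and pool the rinse. Better still, elute the first column in a small volume so that you barely need to concentrate. If dialysis is the culprit, switch to a desalting column.

Cleaved protein on the resin usually means nonspecific binding or association with uncleaved molecules. Include 20 to 30 mM imidazole and 300 to 500 mM NaCl, and wash with 10 to 20 mM cholate if it stays bound. If much remains uncut, add more protease. For TEV, 1:20 to 1:50 by mass overnight at 4 °C is a good start.

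A pellet calls for cleaving at 1 mg/mL or less, near pH 8, with at least 150 mM salt. Smaller bands call for a shorter digest or, with thrombin or enterokinase, a move to a TEV site.

As a fallback, handle the cleaved protein in 4 to 6 M guanidine hydrochloride and refold by dialysis, which apoA-I tolerates well. If it is destined for disks, you can also assemble them with the tag on and cleave afterwards, or simply leave it.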